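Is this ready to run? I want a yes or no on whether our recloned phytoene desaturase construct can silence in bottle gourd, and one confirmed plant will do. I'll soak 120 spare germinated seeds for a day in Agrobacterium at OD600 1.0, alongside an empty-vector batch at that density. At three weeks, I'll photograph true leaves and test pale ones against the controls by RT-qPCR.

The obvious worry is that inoculation alone can make leaves pale, but your matched controls and transcript measurements cover that. I did pause over the long exposure to a strong inoculum, since output often drops once a treatment passes its optimum. Soaked bottle gourd does best near OD600 0.4, and at 1.0 gives roughly a quarter as many silenced seedlings, for reasons still unproven.

That may well happen to you, but it misleads only when the proportion or supply of silenced plants matters. You need one. Even at the reduced rate, a working construct should give a couple of dozen from that many seeds, so the answer will be the same.

Go ahead at 1.0. Soak for the day without vacuum or additives, sow both batches, and call the construct functional if bleached leaves show clearly reduced transcript.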